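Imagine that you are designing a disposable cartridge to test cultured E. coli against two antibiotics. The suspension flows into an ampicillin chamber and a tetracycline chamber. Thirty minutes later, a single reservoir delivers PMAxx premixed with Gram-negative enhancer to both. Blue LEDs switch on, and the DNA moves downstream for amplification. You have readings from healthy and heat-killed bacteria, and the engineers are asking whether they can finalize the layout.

That shared reservoir is the weak point. Ampicillin followed by dye and enhancer can erase the signal of a resistant strain, so your cartridge would recommend a drug that fails. Perhaps a stressed wall lets the enhancer admit dye, although that explanation is untested. Healthy and heat-killed bacteria cannot warn you, because neither has met the antibiotic.

Could you leave the enhancer out altogether? Then tetracycline becomes the problem. It stops translation, presumably leaving membranes sealed, and susceptible cells go on amplifying as if resistant.

So let each chamber have its own chemistry. Load a known resistant strain and a known susceptible one, each with and without antibiotic, and try no dye, plain dye and enhanced dye. You want the dosed resistant cells to look alive and the dosed susceptible cells to read negative. Expect plain dye for ampicillin and 1× enhancer for tetracycline. Build both dosed controls into every run, with either failure returning "indeterminate." These expectations rest on very few strains, so check your cartridge against broth microdilution.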